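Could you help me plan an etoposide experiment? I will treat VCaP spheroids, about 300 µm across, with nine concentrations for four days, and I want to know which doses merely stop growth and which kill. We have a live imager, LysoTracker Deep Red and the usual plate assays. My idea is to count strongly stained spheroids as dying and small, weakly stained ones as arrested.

First check total Deep Red fluorescence against ATP in the same wells. After four days of treatment, stain at 20 nM for about 8 hours, image, then assay ATP. Expect both to fall with dose, so your rule could label killed spheroids as arrested. Size also affects the total, so a decline alone doesn't prove killing.

Measure starting ATP in spare wells and find the dose that holds ATP there. If fluorescence follows ATP, fit its EC50. Read an EC50 below that dose as suggesting arrest, and one above as suggesting killing.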